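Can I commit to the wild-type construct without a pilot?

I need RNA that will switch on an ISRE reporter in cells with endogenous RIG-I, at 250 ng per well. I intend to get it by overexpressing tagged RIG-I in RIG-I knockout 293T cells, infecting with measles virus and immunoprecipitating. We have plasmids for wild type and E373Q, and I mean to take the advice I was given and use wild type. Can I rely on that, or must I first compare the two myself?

Best answer: You can rely on it. In the system you describe, overexpressed wild-type RIG-I brings down RNA that clearly stimulates an ISRE reporter, so you don't need a comparison to choose your construct.

E373Q looks attractive if you shop by yield, since it gives roughly triple the RNA. At your dose, though, that RNA leaves the reporter near background. The likely explanation is that plentiful cellular RNA fills the mutant in place of viral RNA. Its constitutive signaling might also hold back the infection, and dilution may play a part. You needn't settle that to make your preparation. It would matter if you wanted to know what the mutant captures, in which case you would titrate wild-type RNA into uninfected-cell RNA and run viral RT-qPCR on inputs and pulldowns.

For the actual experiment, carry a GFP pulldown along as the ordinary background control. Put 250 ng of each RNA onto 2.5×10^5 reporter cells per well in a 24-well plate and read 24 hours later. Leave the mutant plasmid in the freezer and go ahead with wild type.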